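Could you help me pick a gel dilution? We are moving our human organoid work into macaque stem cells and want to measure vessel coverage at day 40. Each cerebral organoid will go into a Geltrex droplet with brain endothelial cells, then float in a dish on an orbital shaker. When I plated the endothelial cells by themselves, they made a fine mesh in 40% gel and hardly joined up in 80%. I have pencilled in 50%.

Start at 80% Geltrex: 20 µL of gel plus 5 µL containing 50,000 cells per organoid. Your plate test misses that the droplet is a temporary carrier. As it degrades, cells reach the expanding organoid and form networks there, even from gel that supports few connections alone. The droplet must also survive transfer and shaking, and 60% already breaks easily. This guidance rests on limited human work, so check neighboring concentrations with shaken macaque organoids, scoring intact droplets and CD31 networks. Dilute only if networks are inadequate and softer droplets survive.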